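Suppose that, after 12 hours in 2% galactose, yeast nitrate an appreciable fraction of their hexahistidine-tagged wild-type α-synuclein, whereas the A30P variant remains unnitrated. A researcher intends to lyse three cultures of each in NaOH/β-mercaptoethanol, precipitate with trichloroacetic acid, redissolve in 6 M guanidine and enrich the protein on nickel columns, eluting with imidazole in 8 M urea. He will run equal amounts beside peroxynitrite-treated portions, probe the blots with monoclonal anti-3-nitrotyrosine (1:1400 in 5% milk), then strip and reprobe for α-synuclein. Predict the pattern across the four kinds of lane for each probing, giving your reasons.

With anti-3-nitrotyrosine, untreated wild-type protein will give a band at roughly 15 to 18 kDa, while untreated A30P will give none above background. Both peroxynitrite-treated samples will give strong bands, probably stronger than untreated wild type. After reprobing for α-synuclein, all four kinds of lane will show monomer bands of broadly similar intensity. The three cultures should agree.

The first antibody recognises the modification, so the untreated lanes report what happened in the yeast. An appreciable nitrated fraction of a nickel-enriched protein should be readily detectable. A30P retains all four tyrosines, at positions 39, 125, 133 and 136, so peroxynitrite can nitrate it just as it does wild type. Peroxynitrite also forms dityrosine crosslinks, so the treated lanes may show dimers and larger species with both antibodies, with some corresponding loss of monomer.

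One might wonder whether β-mercaptoethanol could erase the cellular signal by reducing nitrotyrosine to aminotyrosine, which the antibody does not recognise. That conversion needs a reagent such as dithionite, or thiols assisted by heat and a catalyst such as haem. A brief alkaline lysis, normally done on ice, should cause negligible loss. Nitrotyrosine also survives trichloroacetic acid, guanidine and urea, and the histidine tag binds nickel under denaturing conditions whether or not the protein is nitrated.

The second antibody detects α-synuclein in both its modified and unmodified states, confirming that the blank A30P lane contains comparable protein. Together with the positive treated A30P lane, this shows that the variant can be nitrated and detected, but was not detectably nitrated in the cells.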